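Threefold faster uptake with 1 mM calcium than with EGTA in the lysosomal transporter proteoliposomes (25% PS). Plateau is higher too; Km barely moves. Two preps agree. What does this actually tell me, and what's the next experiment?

It shows a reproducible calcium effect on the proteoliposomes, but not yet on the transporter. Faster turnover alone should reach the same equilibrium sooner. A higher plateau with unchanged Km suggests more vesicles contributing, better retention or a longer-lived driving gradient, and 1 mM calcium binds PS and can aggregate such vesicles. If your buffer is low in salt and lacks magnesium, the EGTA sample may instead be impaired, since anionic vesicles may become unstable without divalent cations. If the plateau also rose threefold, the rate constant may not have changed at all.

Next, split one batch into EGTA and 1 mM calcium, each with and without about 1.5 mM free magnesium, matching the final pH.

1. Run full time courses with protein-free blanks, fitting rate constant and plateau separately. Rescue by magnesium favours a general charge effect. If rescue is incomplete, include magnesium from reconstitution through to the washes.
2. Carry a trapped marker and fluorescent lipid through your usual separation. Better recovery of both means better vesicle capture, while more marker per lipid means less leakage.
3. Check size by light scattering before and after adding excess EGTA. Aggregation usually reverses, whereas fusion does not.

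If those are clean, titrate calcium from 1 µM to 1 mM at both 25% and 5% PS, holding free magnesium constant. A calcium-selective effect with a similar midpoint in both would justify looking for a protein site. Establish which face responds, too, since lysosomal luminal calcium is around 0.5 mM, but resting cytosolic calcium is only about 100 nM.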